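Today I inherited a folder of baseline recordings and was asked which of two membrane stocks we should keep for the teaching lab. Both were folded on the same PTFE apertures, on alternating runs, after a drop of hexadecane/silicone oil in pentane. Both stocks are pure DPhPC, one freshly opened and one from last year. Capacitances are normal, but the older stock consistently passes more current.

Could the shared oil be treating these stocks unequally? I would suspect that if one contained polybutadiene-b-poly(ethylene oxide), since those hybrids reportedly leak with silicone oil. But both are plain DPhPC, which seals well on this mixture, so I can take the comparison at face value.

I will calculate G = [I(V) − I(0)]/V for each membrane and compare the stocks against the usual guide of about 0.1 nS. Provided the fresh stock meets it, I will keep that one and retire the leakier vial. The pretreatment can stay as it is.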